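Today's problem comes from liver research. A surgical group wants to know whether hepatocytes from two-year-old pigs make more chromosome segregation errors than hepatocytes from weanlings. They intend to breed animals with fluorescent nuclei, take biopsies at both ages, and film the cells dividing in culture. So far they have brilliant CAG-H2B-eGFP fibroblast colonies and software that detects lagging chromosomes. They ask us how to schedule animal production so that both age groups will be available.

Each of those movies exists because a cell makes a tagged histone and packs it into its chromatin. With a ubiquitous promoter, the nervous system makes that protein too, throughout life. So the schedule depends on whether the whole pig tolerates the label for two years.

With strong CAG expression, it may not. Normal piglets can become lame, tremulous and ataxic at three to five months, with degenerating axons, and need euthanasia. You would collect your weanling data and then lose the older group. Too much histone fusion is the leading explanation, although nobody has proved it or defined a safe dose.

Start the schedule, then, with a new construct. We will attach the reporter to the beta-actin message, giving up about half the brightness for a design compatible with healthy adults. Chromosomes remain clearly visible.

Cut the 3′ untranslated region of ACTB with Cas9, keeping the coding region, stop codon and native polyadenylation signal. Supply a circular template whose two arms, each about 1 kb, flank an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP. What do we leave out? We omit any promoter, additional polyadenylation signal, resistance marker or intact guide site.

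About four days after transfecting fetal fibroblasts, collect the fluorescent cells, roughly one in fifty, and raise individual colonies. Establish with primers outside the arms that both junctions are right and one allele is still wild type. Take evenly labeled heterozygotes to nuclear transfer, and resist choosing the brightest.

Now put waiting time on the calendar. Founders and offspring need gait checks well beyond five months before you scale up, with brain, spinal cord and muscle examined if signs appear. Outcross to wild types, allowing two piglets per carrier needed, since homozygotes are untested. Check GFP against DAPI in frozen liver, or use anti-GFP antibody after paraffin, which abolishes fluorescence. Then commit to your aging cohort.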